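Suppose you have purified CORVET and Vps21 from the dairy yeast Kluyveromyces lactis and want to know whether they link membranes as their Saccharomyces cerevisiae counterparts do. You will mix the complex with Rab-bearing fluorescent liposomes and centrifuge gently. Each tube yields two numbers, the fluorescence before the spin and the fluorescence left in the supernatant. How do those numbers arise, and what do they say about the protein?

The customary approach borrows HOPS liposomes with 1–2 mol% PI3P and reads pelleting as protein activity. Its flaw is that pelleting also depends on whether the membrane suits the protein.

Fluorescence is proportional to suspended lipid, and a gentle spin removes clusters while leaving most single vesicles. If a fraction T pellets, then F(after) = F(before) × (1 − T), so T = 1 − F(after)/F(before).

Clusters require active complex, loaded Rab and suitable lipids together. Low T therefore implicates the complex only when the other two are assured. HOPS accepts varied lipids, but S. cerevisiae CORVET needs around 10 mol% PI3P. Even that is insufficient in plain dilinoleoyl PC/PE or in a palmitoyl-oleoyl background. It follows that PI3P must rise while the full mixture stays, with PC making room.

1. Combine 10 mol% long-chain PI3P with dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, respectively. Complete the mixture with 18 mol% soy PI, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE.
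2. Form 100 nm vesicles by extrusion.
3. Load one prenylated Vps21 per 1,000 lipids from its GDI complex, using 1 mM GTP and 20 mM EDTA at 30 °C for 30 minutes. Finish with 25 mM magnesium chloride.
4. Hold 0.17 mM lipid with 100 nM CORVET at 27 °C for 10 minutes.
5. Measure fluorescence before and after 5 minutes at 2,500 × g, and compare T with buffer-only and Rab-free values.

The lipid requirement rests on sparse evidence and is untested in other species, so for K. lactis this is only a starting point. Check it by varying PI3P to at least 10 mol%, with PC = 47.6 − PI3P, ideally beside the S. cerevisiae proteins.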